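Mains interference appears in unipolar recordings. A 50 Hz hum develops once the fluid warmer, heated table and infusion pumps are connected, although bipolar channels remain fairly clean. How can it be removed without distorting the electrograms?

Remove the hum at its source, because notch filters can ring and distort sharp deflections. Unipolar channels suffer most because their distant reference picks up different interference. When safe, unplug each device in turn, starting with the warmer, since switching off may not stop coupling.

- If one device is responsible, move it and its cable away from the signal leads, or run it on battery. Have its earth and leakage current checked.
- If several contribute, use a common medical supply and equipotential point. Never disconnect a protective earth.
- If hum persists, replace the limb electrodes forming Wilson's central terminal after preparing the skin, or use an inferior vena cava reference.

For any remainder, record with the notch off and subtract a fitted 50 Hz sinusoid offline, keeping the raw signals.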